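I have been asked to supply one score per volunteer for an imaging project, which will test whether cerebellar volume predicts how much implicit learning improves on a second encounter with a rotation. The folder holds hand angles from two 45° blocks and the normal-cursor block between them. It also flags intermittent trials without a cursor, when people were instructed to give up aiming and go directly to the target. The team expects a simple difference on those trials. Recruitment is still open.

What would a high score mean? The difference is approximately Δimplicit + λ × Δaim, where λ is the share of strategy someone fails to drop. Aim is recalled quickly, making Δaim largest just where I would look for improvement. A person with 20° of extra aim and 15% leakage would gain 3° with no implicit change. An anatomical correlate could thus reflect strategy recall or poor switching. I cannot recover λ from this folder, so I need a new measure before anyone runs the regression.

First, I will propose a clamp for new recruits. The cursor will travel 15° off target whatever direction the hand takes, and they will be told so and asked to reach straight. Each exposure gets 80–100 four-target cycles. If the team needs strategies allowed, I will collect aim before every reach, identically in both exposures, and subtract it from hand angle.

Second, I want about ten straight, no-feedback cycles after each exposure. The pauses before them must match, as a minute costs about a quarter of the adaptation.

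Third, I must clear residual learning. I will reverse the clamp until median hand angle holds within 5° of the target for six cycles, run at least thirty veridical cycles, and check for rebound after one-minute rests. An ordinary rotation would need at least as many veridical cycles as learning cycles.

Fourth, that feedback itself depresses later adaptation. I need first-exposure controls with matched veridical practice before calling a negative score an effect of prior learning.

Finally, I will prespecify cycles 3–7 and the last ten, test two-sided, and compare whole curves by cluster permutation. Under the clamp I will check for stable reaction times, aftereffects near late-learning levels, and no admitted re-aiming.

Only then will I hand over scores, explaining that clamp scores describe recalibration alone and that early differences are the least certain.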